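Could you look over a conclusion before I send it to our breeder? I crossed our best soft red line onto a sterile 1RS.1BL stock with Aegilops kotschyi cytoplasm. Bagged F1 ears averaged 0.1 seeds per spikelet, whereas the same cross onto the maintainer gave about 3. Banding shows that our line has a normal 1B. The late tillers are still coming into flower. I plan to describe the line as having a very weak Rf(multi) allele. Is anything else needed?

Yes, you need one more generation, because your line may well have an ordinary restorer. F1s as sterile as yours can produce backcross plants with normal restoration, although both generations carry just one 1BS. Your fertile cross tells you that the cytoplasm is involved, but it cannot tell you that the allele is at fault.

Put maintainer pollen on those late tillers of the sterile F1 now. Band or genotype the seedlings and retain the half or so that are 1B + 1RS.1BL. Their intact 1BS can only be your line's. Raise them with a proven single-dose restorer, the sterile stock and wheat-cytoplasm controls, bag the ears, and record seeds per spikelet plant by plant.

I would expect them to match the single-dose restorer at around 2, in which case you should report a functional allele. That expectation rests on little evidence, and the cause is unknown. If they stay sterile, confirm it with additional backcrosses and a different tester. Either way, ask your breeder to test any planned hybrid directly.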